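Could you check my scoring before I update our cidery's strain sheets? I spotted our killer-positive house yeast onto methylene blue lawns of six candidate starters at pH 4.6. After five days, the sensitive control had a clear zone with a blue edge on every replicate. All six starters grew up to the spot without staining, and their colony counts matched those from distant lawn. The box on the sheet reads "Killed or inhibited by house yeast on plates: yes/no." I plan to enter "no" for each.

Go ahead and enter "no" for all six. Longer incubation, microscopy and a cured producer become necessary when you want to claim that a yeast does not respond to a toxin at all, since cells can change shape without dying. Your box asks only about killing or inhibition, which is exactly what clearing, staining and colony counts measure. The sensitive control shows that the assay worked, so the plates you have are enough. Note the medium, pH, temperature and five-day reading beside the entries.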